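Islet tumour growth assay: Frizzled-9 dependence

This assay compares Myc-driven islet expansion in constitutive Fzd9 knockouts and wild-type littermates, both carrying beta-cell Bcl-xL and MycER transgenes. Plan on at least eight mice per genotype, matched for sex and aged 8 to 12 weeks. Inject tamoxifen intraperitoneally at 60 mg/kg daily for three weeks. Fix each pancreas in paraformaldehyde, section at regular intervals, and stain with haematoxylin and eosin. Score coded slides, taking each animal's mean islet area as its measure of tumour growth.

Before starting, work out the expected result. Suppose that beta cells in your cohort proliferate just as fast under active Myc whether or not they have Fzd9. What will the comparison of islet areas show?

I am measuring accumulated tissue, which depends on starting size, cell division, cell loss and cell size. Division is equal by assumption, so I need to ask whether any of the others is likely to separate the groups.

Cell death is the obvious candidate, because Myc drives apoptosis as well as proliferation in beta cells. If Fzd9 supplied a survival signal, knockouts could divide just as fast and still end up with smaller islets. However, both groups carry Bcl-xL, which strongly suppresses that apoptosis. Fzd9 loss would have to cause sustained cell loss despite this protection, and nothing here suggests that it does.

I also wonder about starting size, since the knockout is lifelong and a baseline difference would carry through equal fold expansion. It would need to be sizeable to stand out against variation between mice, and I have no particular reason to expect Fzd9 loss to alter islet development that much. Uninduced animals of each genotype would show it if needed. Likewise, cell size or vascular space would have to differ considerably to shift areas dominated by a large increase in beta-cell number.

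I therefore expect both genotypes to develop greatly enlarged islets after three weeks, with similar mean areas per animal and a knockout to wild-type ratio near one. The reading would be that Fzd9 is not detectably required for Myc-driven expansion in this Bcl-xL-protected setting, within the precision that eight or so mice per group allow.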